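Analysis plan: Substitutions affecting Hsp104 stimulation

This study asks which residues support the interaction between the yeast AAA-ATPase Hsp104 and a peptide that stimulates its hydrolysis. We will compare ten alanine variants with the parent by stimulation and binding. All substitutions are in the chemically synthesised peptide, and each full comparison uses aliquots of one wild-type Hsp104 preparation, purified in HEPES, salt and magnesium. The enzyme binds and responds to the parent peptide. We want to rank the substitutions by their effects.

Nucleotide conditions during purification can distort comparisons among ATPase mutants, because each mutant may respond differently to being prepared without nucleotide. Here the variants are synthetic peptides, and every one meets enzyme with exactly the same history. That history cannot differ between the samples being ranked, so we will use the existing purification and a standard comparison.

1. We will confirm each peptide's identity, purity and concentration, and check that it stays soluble across the assay range. Final solvent and pH will be matched.
2. We will measure the enzyme concentration and thaw a fresh aliquot for each session. Enzyme, ATP, magnesium and temperature will be held constant.
3. Each plate will contain enzyme alone, enzyme with parent peptide, and blanks without enzyme. Variant positions will be randomised to limit plate effects.
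4. We will titrate each peptide and take initial rates from the linear part of the reaction. Specific activity will be the blank-corrected rate divided by enzyme mass.
5. We will report basal activity, activity at saturating peptide, and fold stimulation, calculated as stimulated activity divided by basal activity. We will also estimate the concentration giving half-maximal stimulation. Curves that do not reach a plateau will be reported without an extrapolated maximum.
6. Binding will be measured under one nucleotide condition, matched between sample and running buffer. We will subtract the reference signal and examine both association and dissociation.
7. We will repeat the whole panel in independent sessions and express each variant relative to the parent peptide from the same session, with confidence intervals.

A reproducible loss of binding and stimulation will be attributed to the peptide substitution. Retained binding with a lower maximal rate will be read as impaired stimulation. Where no binding is detected, we will state the highest concentration tested. Substitutions will be ranked by effect size under these assay conditions, and those that cannot be distinguished within experimental uncertainty will be grouped together.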